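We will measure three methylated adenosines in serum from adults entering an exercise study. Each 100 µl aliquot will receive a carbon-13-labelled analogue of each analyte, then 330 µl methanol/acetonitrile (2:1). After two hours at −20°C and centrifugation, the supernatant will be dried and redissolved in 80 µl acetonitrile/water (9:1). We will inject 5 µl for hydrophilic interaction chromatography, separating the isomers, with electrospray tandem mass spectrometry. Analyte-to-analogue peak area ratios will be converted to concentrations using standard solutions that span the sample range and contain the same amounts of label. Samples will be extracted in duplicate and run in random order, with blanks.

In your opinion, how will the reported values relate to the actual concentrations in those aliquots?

Protein precipitation leaves salts, phospholipids and other metabolites in the extract, and these could suppress or enhance ionisation relative to clean standards. To bias the result, however, they must affect an analyte differently from its labelled analogue. Carbon-13 substitution causes essentially no retention shift, so each pair enters the source together and experiences the same conditions. Even 50% suppression would halve both peaks and leave their ratio intact. It would matter only if a peak became too weak to integrate reliably.

Material could also be lost in the protein pellet or fail to redissolve in 90% acetonitrile, particularly a very polar species such as 1-methyladenosine. The analogues are added before either step and mix readily with free serum nucleosides, so they suffer the same fractional losses. The change from 100 to 80 µl also cancels: the ratio gives the amount of analyte relative to the known spike, which is then referred to the original serum volume.

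A more specific concern is confusion between isomers. If 1-methyladenosine and N6-methyladenosine are among the targets, they share a principal mass transition, and the former can become the latter by Dimroth rearrangement. Chromatographic separation deals with the shared transition. Conversion of even a few percent could matter because 1-methyladenosine is usually more abundant, but the reaction is driven by alkali and heat. Extraction at −20°C followed by ordinary drying without strong heating should produce very little.

The reported values should therefore closely match the actual concentrations of the three free methylated adenosines in the aliquots, within ordinary analytical error, roughly 5–15% when comfortably above the quantification limit. Calibration with standard solutions is appropriate here, and no further correction for recovery or matrix effects is needed.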